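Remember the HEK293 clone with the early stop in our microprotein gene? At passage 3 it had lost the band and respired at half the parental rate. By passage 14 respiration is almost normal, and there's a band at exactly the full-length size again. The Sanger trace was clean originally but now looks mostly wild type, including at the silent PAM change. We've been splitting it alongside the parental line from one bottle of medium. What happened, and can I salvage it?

Parental cells have almost certainly got in and outgrown your slower mutant. True reversion would not be expected to remove the silent PAM change too.

Thaw the earliest vial you have, and confirm the genotype and missing band before banking more. If there is none, single-cell clone the oldest surviving culture now, since the mutant fraction is shrinking. Estimate that fraction from the trace, then seed several 96-well plates at about 0.5 cells per well. Conditioned medium with 1 mM pyruvate and 50 µg/mL uridine should help, and keep the slow colonies, as they are likelier to be yours. If none carries the edit, remake it.

From now on, use separate medium bottles, handle the lines separately and genotype every five passages or so. Treat data after passage 3 as suspect.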